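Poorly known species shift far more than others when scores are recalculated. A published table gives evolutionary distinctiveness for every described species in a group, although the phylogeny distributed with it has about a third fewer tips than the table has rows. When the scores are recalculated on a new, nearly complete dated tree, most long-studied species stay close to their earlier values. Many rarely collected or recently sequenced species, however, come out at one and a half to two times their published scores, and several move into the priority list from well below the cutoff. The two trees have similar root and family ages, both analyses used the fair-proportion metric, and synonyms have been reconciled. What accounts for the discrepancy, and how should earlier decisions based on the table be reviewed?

Most likely, the published scores for the missing third were imputed. Your pattern fits sharing relatives' existing scores with the missing species, which tends to run low because it adds no branch length for them. Genus or family means tend to run high, although either can underestimate an old, isolated lineage. Scores calculated from the tree can hold up despite the gaps.

The bias varies between groups, so check yours: mark each species as present in or absent from the distributed tree and compare the ratios of new to old scores. The large shifts should concentrate among the absent species. The original methods should give the rule used, and identical scores across many congeners suggest a shared fill-in value.

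If species present in both trees also jump, look for changed placements or inflated terminal branches in the new tree. Sparse, contaminated or misaligned sequences can cause these, so inspect the data and vouchers behind the biggest risers in any case.

For the review, recalculate all species across 100 to 1,000 dated trees, placing any still missing within their genus or family, and report medians, intervals and how often each clears the cutoff. Then reapply the original decision rules, holding threat categories constant to isolate the effect of the tree before updating them. Start with species rejected on imputed scores, even well below the cutoff, then examine those they would displace. Decisions based on stable scores can stand, and funded work is best reconsidered at renewal. Label any remaining imputed scores as provisional, and seek independent evidence, such as divergence from the closest living relative, before they decide a place.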